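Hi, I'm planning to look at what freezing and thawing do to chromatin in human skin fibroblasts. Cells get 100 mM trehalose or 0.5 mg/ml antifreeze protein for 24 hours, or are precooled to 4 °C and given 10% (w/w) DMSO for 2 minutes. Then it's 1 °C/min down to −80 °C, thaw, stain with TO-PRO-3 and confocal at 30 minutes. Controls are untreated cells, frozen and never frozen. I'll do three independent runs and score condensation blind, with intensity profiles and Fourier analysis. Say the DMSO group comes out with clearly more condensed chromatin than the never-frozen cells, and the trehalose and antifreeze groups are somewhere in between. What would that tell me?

Let's ask what each addition does before any ice forms. Ten percent DMSO is about 1.3 molar, several times the medium's osmolarity. At 4 °C it enters more slowly than water leaves, so cells shrink, and chromatin can condense within seconds to minutes. That may reverse as DMSO equilibrates, but exposure continues through cooling and after thawing until we wash it out. It could plausibly supply much of our effect. Trehalose adds roughly a third to the osmolarity, so it isn't inert either. Our untreated controls capture neither effect.

Then we have TO-PRO-3, which intact membranes exclude. Provided we fix and permeabilise every group alike, that is fine. Otherwise we would mainly be scoring damaged cells.

So we would learn that DMSO treatment plus freezing leaves chromatin more condensed, but we couldn't attribute that to freezing, or read the ranking as damage or protection. Comparing with untreated frozen cells helps, but still mixes the additive's own action with its protection against ice. We need a never-frozen arm for each additive, matched for chilling, exposure, washout and the 30-minute recovery. If DMSO alone gives similar condensation, the treatment explains it, and any excess in its frozen partner is what freezing adds.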